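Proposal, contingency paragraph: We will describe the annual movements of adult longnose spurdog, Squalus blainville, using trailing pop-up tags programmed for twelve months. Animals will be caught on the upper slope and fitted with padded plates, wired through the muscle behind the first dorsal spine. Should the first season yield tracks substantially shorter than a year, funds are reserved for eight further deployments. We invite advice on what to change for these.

Review: I would look first at the decision to suspend a long-term load from muscle alone. Where a thin fixing presses on soft tissue in one direction for months, it can shift little by little until nothing holds it.

In the common spurdog, wires in this position can migrate out and shed tags at about six to seven months, with drag the probable cause. Your species has a similar build and would tow similar equipment, so I suspect the same weakness, although neither the failure nor its timing is established for it. If so, buying a different tag could leave the same months missing again. Recover early tags where possible: one that surfaces with plates and harness attached points to pull-through. Examine any recaptured fish for displaced wires too.

If those signs appear, move the plates forward until the front wire runs through the cartilage at the base of the first dorsal spine, the placement recommended for year-long work on common spurdog. It is untested in your species, so dissect a carcass of tagging size to confirm that there is enough cartilage, and that a needle can clear both the hard spine and the vertebral column. Then pass the front needle across through that cartilage, and the rear one parallel through muscle, one hole spacing behind. Treat the eight deployments as a pilot, in which a successful anchor should keep the plates on until programmed release.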